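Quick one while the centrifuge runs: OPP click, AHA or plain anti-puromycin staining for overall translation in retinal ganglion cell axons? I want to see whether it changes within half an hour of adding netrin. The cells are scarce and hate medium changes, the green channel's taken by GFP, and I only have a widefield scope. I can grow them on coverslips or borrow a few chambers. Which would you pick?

I'd pick plain anti-puromycin staining with a far-red secondary. It needs no medium change, preserves GFP and works well on widefield. Coverslips are fine and waste fewer cells.

Spike in netrin (around 300 ng/ml) or vehicle, then add 2 µM puromycin for the last ten minutes of your half hour. Try a ten-minute netrin point too, as the response can be early. Rinse once, fix, and measure background-subtracted mean intensity in isolated distal axons and growth cones, using GFP as the mask. Include no-puromycin and anisomycin controls (40 µM, 30 minutes beforehand).

OPP is better if antibody background is troublesome, though copper can dim GFP. Skip AHA, which needs methionine-free medium. Borrow chambers only if you must prove that the synthesis is axonal. In that case, add puromycin only to the axons and check that the cell bodies stay dark, since labelled somata may contribute signal even during a short pulse.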